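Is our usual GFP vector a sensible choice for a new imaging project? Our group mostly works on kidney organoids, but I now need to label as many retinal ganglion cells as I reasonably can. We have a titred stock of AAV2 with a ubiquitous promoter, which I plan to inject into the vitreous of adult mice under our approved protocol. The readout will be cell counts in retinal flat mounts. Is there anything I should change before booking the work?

Go ahead with AAV2. Choosing it out of habit causes trouble when vector is added to the medium of human renal epithelial cells or kidney organoids. There it tends to label only a minority of cells, and AAV6 is the better starting point.

You are injecting into a living eye, however, and capsid rankings do not carry over between tissues or delivery routes. Intravitreal AAV2 is a well-established way to reach ganglion cells. Switching to AAV6 because it suits kidney cultures could leave you with fewer labelled cells.

Use the dose and volume in your protocol, include uninjected control eyes, and allow roughly three to four weeks for expression. Then stain the flat mounts for a ganglion cell marker such as RBPMS. Sample central and peripheral fields in every quadrant, because labelling can be uneven. Coverage is the number of cells positive for both GFP and RBPMS divided by all RBPMS-positive cells. Check that figure in your first few animals, and carry on if it meets your needs.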